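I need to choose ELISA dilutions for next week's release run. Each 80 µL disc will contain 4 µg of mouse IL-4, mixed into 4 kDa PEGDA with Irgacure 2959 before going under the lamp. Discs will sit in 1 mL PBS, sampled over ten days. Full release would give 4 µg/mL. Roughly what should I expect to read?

My loading is 50 µg/mL, the range where IL-4 and TGF-β1 cured this way give under 2% detectable release. So I should expect less than 80 ng altogether, or below 80 ng/mL, perhaps far below. Radicals probably damage some of it. I can't borrow expectations from concentrated lysozyme emptying out of 575 Da PEGDA.

I'll shrink next week to a pilot, reading neat and serially diluted samples and testing their activity. A dilute spike will travel through my PBS, tubes and freezer. Four solutions will get nothing, lamp, initiator, or lamp plus initiator. Loss only in the fourth would implicate curing; no loss would leave tethering or trapping open.

If cure or gel looks responsible, soaking is my first move: 100 µL blanks at 10% w/v, washed five days in 5 mL PBS at 37 °C, sterilised, then held 24 hours at 37 °C in 500 µL of 2.2 µg/mL IL-4. I'll compare both routes in 2 mL medium with 10% fetal bovine serum, changed at each sampling. I'll start washing blanks today.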